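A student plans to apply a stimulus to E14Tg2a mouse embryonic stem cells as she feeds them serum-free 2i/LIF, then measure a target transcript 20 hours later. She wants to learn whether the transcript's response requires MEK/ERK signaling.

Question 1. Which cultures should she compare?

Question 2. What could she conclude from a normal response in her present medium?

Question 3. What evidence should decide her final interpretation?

Answer 1. She should test the response in serum/LIF containing 1 µM PD0325901 alone, alongside serum/LIF without inhibitor. Used this way, the drug keeps phosphorylated ERK (pERK) undetectable through 24 hours. After at least two passages of adaptation, she should compare stimulated with unstimulated cells within each medium, since their baselines differ.

Answer 2. She could conclude only that the response occurs in 2i. Its CHIR99021 component raises pERK, which reemerges roughly 8 hours after feeding, so ERK could be active for over half her assay. The distinction can overturn a conclusion: Nanog autorepression continues in 2i but is lost with PD0325901 alone.

Answer 3. She needs her own blot, because this behavior is not uniform across labs. She should examine pERK and total ERK on one membrane, sampling all three media about 2 and 24 hours after feeding. If neither inhibitor condition stays suppressed, she should try more PD0325901 or more frequent feeds and recheck. She should report ERK independence only if the response survives with pERK suppressed for all 20 hours.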